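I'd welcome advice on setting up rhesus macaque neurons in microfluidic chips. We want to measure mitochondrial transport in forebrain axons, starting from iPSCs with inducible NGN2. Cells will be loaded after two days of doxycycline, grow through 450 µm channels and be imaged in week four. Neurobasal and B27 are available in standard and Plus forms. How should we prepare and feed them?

Your cells will enter their long-term home very young, and your assay would work on almost any neuron. That combination allows an unnoticed change of cell type. Until a developing cell has committed, a formulation chosen for survival can also steer its fate, and a general measure of health will not expose the change.

For you, the decision falls at loading. Human NGN2 neurons of that age acquire posterior character in Neurobasal Plus/B27 Plus, even when patterned beforehand, possibly in response to retinoids. I can't say that macaque cells will, but long axons full of moving mitochondria would be no evidence against it. You might publish forebrain transport rates that belong to another kind of neuron.

Start from the human schedule. Before any doxycycline, pattern for six days with LDN193189 at 500 nM, PD0325901 at 1 µM and IWP2 at 1 µM. Confirm PAX6 and FOXG1 with little SOX10, since macaque timing may differ. After induction, load in standard Neurobasal with the B27 that omits vitamin A. Use this on both sides of the chip, because the compartments communicate, and change to Plus only after a full week.

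Alongside the first chips, grow ordinary wells with immediate, delayed and no Plus, and compare FOXG1, TBR1 and HOXA1 at two weeks. Proceed with the day-seven switch if the delayed wells hold their forebrain markers as well as the unexposed ones do.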